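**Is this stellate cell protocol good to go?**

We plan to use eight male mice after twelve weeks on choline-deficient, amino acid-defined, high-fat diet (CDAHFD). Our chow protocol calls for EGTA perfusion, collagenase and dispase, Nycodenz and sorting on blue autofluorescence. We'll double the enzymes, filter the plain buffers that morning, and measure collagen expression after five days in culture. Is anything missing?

**Best answer**

Your precautions all concern what touches the tissue, yet it is the tissue that has changed. A diseased organ can hold live microbes before anyone opens the animal. Dissociation releases them among the cells, and warm medium lets a few become millions.

Here the organ receives blood straight from the intestine, which is probably how bacteria reach it. CDAHFD preparations can be contaminated time after time under handling that keeps chow preparations clean. You could lose twelve weeks of feeding and blame your filters.

Put 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin into the digestion, wash, gradient, staining and sorting buffers. Only the EGTA perfusion goes without. Keep antibiotics in the medium, since fewer bacteria may not mean none. Pilot one mouse beside an identically treated chow control and a buffer-only well, checking daily.

A separate fact about these livers affects your sort. Fibrosis doesn't simply strip away droplets: roughly a third of the gradient cells are enlarged, fragile and droplet-rich, and also fluoresce green under 488 nm light. They appear to be stellate cells, and a blue gate may mix them with quiescent ones. Set a green gate against chow, and check their identity with desmin, CD45 and F4/80.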